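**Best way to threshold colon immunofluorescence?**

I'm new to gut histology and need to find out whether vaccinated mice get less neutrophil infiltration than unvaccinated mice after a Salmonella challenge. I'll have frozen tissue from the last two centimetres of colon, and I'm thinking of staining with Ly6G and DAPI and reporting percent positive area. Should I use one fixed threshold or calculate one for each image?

Add an antibody against neutrophil elastase, and do your counting in that channel. Distal colonocytes produce Ly6G themselves and stain brightly without any infection, so a Ly6G threshold picks up normal lining along with neutrophils. That is established for young adult female BALB/c mice; if yours differ, treat it as a possibility to control for.

Cut 10 µm cryosections, including proximal and distal tissue from healthy animals. At room temperature, give them 15 minutes in 4% paraformaldehyde and 10 minutes in 0.3% Triton X-100/PBS. After an hour's block in 3% BSA/PBS, leave conjugated elastase and Ly6G antibodies on overnight at 4 °C. Wash with PBS/0.1% Tween-20, add phalloidin for 30 minutes, mount with DAPI and take confocal images.

If the healthy distal lining glows for Ly6G, don't mistake that for colitis in your controls. Apply one threshold to the elastase channel across the staining batch, and compare positive cells per square millimetre between vaccinated and unvaccinated mice at matching distances from the anus.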